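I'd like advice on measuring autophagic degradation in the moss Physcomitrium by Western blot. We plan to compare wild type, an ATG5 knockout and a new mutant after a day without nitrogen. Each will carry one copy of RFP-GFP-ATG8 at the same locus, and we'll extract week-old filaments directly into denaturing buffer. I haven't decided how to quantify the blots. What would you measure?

Insertion-site effects on expression are the usual concern, but using one locus removes them. Think instead about whether your chosen band needs anything besides degradation in order to form. A readout with a hidden second condition undercounts whatever fails that condition. Motors on microtubules are an example: their diffraction signal requires regular positioning as well as attachment, so bound but floppy motors seem to be missing.

The customary band, free GFP, requires your reporter to lose ATG8 and also break between its fluorophores. If moss seldom makes that break, you would underestimate autophagy and might see no difference between strains.

In NH4Cl-treated Dictyostelium, autophagy can yield an unbroken RFP-GFP pair and no detectable free GFP. Your organism and treatment differ, so let the controls choose the band. Calculate fragment sizes including linkers, keep 20–100 kDa, and probe wild type and the ATG5 knockout for both GFP and RFP. Full-length reporter should run near 70 kDa, the pair near 54 and free GFP near 27. Count as product whichever fragments diminish in the knockout, even if only the pair does. Then compare strains on the anti-GFP blot by product divided by product plus full-length reporter.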